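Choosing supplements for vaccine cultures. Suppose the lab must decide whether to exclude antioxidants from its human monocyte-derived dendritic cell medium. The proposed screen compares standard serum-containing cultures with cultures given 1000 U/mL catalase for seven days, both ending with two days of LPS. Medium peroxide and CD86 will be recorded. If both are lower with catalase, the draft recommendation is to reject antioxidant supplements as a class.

1. Obtain a CellROX reading from every culture whose medium is assayed, with same-donor controls. Catalase leaves about two-thirds of the usual peroxide outside but about 1.6 times the usual oxidant signal inside. It therefore cannot represent supplements that lower intracellular oxidants.

2. Include vehicle, 20 nM MitoQ and 10 µM diphenyleneiodonium, each with and without catalase, from the outset. Both compounds raise CD86 in catalase-treated cells, so a blanket ban would misread the evidence.

3. Assess CD86, oxidant signal and survival together on day 7. Recovery of CD86 with a reduced signal in living cells marks intracellular oxidants as part of the problem.

4. Check specificity with inactivated enzyme, an endotoxin assay of the stock and 250 U/mL glutathione peroxidase. The last also depresses CD80/CD86, to a lesser degree.

5. For other candidate scavengers, measure medium and cells first, and add inhibitor groups only after confirming a rise. Their effects need not match those of catalase.

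6. Leave this dose of catalase out when high CD86 is the goal, and judge each remaining antioxidant on its own results.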